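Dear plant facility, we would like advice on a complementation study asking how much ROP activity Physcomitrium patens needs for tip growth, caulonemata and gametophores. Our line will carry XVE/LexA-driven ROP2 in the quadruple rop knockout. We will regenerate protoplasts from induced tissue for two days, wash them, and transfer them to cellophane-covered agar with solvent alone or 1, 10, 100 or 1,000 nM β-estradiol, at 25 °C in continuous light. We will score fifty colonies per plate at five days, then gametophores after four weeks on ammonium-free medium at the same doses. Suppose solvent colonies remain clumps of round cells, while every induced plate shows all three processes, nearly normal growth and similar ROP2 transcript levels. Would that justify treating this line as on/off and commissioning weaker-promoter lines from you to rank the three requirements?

My first thought is that an all-or-nothing result looks like a switch, but I need to know whether the cells ever experienced an intermediate dose.

Could leftover ROP2 or estradiol from the induced starting tissue explain the rescue? The solvent colonies share that history and stay round, so neither carryover nor promoter leak is sufficient, and inherited protein would hardly build gametophores four weeks later. Could all three processes simply need very little ROP? Perhaps, but that would give similar growth across different transcript levels. Here the transcript itself is flat, so I have effectively tested one expression level four times. Might I be sampling only cells that switched on and outgrew the rest? Then I would expect many round colonies at the lowest dose on day five, which does not fit nearly normal growth.

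That leaves me asking why 1 nM should act like 1,000 nM. A regenerating protoplast is a tiny cell with no cuticle to speak of, and the filaments it makes are one cell thick. Each cell sits on permeable cellophane above a vast reservoir of a lipophilic hormone, so whatever it takes up is replaced. Inside, the hormone meets an estrogen receptor binding domain whose affinity is typically around a nanomolar or tighter, and XVE may not need full occupancy to drive its target maximally. So 1 nM looks low in the dilution series but could already be saturating for the cell. Any graded range would then lie between zero and 1 nM, where there are no plates.

Weaker promoters might eventually be needed if that interval proves too steep, or if cells respond individually in an all-or-none way. But they would cost months, with no guarantee of landing between the three thresholds, whereas another dose series takes about a month.

I would not call the line on/off or commission new lines yet. I am confident these data cannot establish a switch, and think saturation the likeliest explanation. I would repeat the experiment with solvent and 1, 3, 10, 30, 100, 300 and 1,000 pM estradiol, ranking the three processes against ROP2 transcript measured at each scoring time.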